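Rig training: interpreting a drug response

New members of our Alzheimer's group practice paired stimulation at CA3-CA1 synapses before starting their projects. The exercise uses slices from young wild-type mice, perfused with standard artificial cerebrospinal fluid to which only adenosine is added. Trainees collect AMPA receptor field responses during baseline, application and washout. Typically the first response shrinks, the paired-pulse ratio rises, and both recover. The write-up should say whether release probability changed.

Use the conventional interpretation for this exercise. The ratio needs extra scrutiny in tissue exposed to amyloid β, whether applied or overproduced, because an unchanged value there does not exclude altered release. Resting desensitization of AMPA receptors is one possible cause, although it is unreplicated and labs differ on whether desensitization normally lowers the ratio. Check with vesicle imaging if your later project involves such tissue.

These slices are wild type and receive only adenosine, so there is no amyloid treatment to create that bias. Proceed as follows.

1. Confirm that the baseline was stable for at least 10 minutes. A drifting response can resemble a drug effect.
2. Inspect the traces for population spikes, and measure the early slope in the same window throughout. Spikes distort the estimate of synaptic strength.
3. Check that the fiber volley stayed constant. Recruiting fewer axons would shrink the response without any change in release probability.
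4. Use the same stimulus interval, such as 50 ms, for all three periods. Facilitation depends strongly on the time between pulses.
5. Divide the mean second slope by the mean first slope for each period. Averaging ratios from individual sweeps can inflate the result when first responses are small.
6. Compare adenosine with baseline within each slice, and account for slices from the same mouse. Starting ratios vary, and slices from one animal are not independent.
7. Verify recovery during washout. Reversibility argues against deterioration of the slice.
8. Report a smaller first response with a higher ratio as support for reduced release probability. This fits the established action of adenosine at presynaptic A1 receptors, which reduces calcium entry into terminals.

Include example traces and the size of each change with its uncertainty. Neither cyclothiazide nor imaging is required to complete this write-up.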